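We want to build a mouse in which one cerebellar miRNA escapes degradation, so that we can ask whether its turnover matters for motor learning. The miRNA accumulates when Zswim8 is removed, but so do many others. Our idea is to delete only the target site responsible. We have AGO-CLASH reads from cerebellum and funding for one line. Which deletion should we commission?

Deleting the most frequently recovered site would probably remove an ordinary target. Roughly, chimera count equals expression × occupancy × ligation efficiency. None of these factors measures degradation, so chimeras establish only binding.

Degradation usually follows when extensive 3′ pairing reshapes AGO. Therefore require a perfect seed, at most seven consecutive mismatches afterward, and at least six contiguous pairs within the miRNA's last 13 nucleotides. Selection preserves useful pairing, so demand positive vertebrate phyloP for both segments. Seed energy would obscure the comparison, so rank by the 3′ region's free energy alone, lowest first.

Labs report mixed success, so check known triggers' ranks and validate deletions in cells before commissioning mice.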